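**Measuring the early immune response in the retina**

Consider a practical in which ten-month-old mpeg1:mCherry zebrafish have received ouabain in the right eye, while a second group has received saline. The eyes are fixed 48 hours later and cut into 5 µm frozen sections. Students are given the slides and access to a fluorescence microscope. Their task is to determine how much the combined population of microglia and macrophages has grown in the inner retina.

Immunostain for L-plastin and count every intact nucleus surrounded by positive cytoplasm, regardless of mCherry. The transgene labels essentially all leukocytes in control retina but misses many apparent macrophages soon after injury. Requiring it, even as a second marker, makes the response look too small.

Because L-plastin marks other leukocytes as well, stain neighbouring sections for Mpx and with H&E. When neutrophils are rare and most cells are irregular, vacuolated and laden with debris, the count approximates microglia plus macrophages. Otherwise, subtract the neutrophils or report total leukocytes.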